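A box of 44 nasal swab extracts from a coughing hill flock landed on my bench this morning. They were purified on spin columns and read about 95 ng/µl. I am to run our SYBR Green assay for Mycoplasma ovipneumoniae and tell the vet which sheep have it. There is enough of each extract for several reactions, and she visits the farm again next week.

My instinct is to load them undiluted, but nasal extracts can inhibit qPCR enough to erase the signal, even after a column. Diluting tenfold costs only about 3.3 cycles and may reveal several times as many positives. I will run all 44 both neat and at 1:10, accepting either well if its melt peak is right. The gain is uncertain with our reagents, so I will count the positives unique to each strength. Even then I could miss most carriers, so I will request nasopharyngeal swabs next week for more target and less inhibition.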